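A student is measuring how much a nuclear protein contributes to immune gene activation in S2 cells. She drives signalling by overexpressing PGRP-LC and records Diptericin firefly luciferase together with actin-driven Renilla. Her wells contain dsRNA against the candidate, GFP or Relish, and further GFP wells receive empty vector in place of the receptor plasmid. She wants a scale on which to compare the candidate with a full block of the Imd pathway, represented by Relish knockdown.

Both luciferase signals scale with the number of transfected cells, while firefly also scales with Diptericin promoter activity. Write firefly as a × n × p and Renilla as b × n, where n is the amount of transfected material, p is promoter activity, and a and b are constants. Their ratio R cancels n. Dividing by the induced control cancels the constants, giving percent activity = 100 × R(knockdown) / R(induced GFP).

Interpreting Relish knockdown then depends on what drives p. With Spätzle and the Drosomycin promoter in S2 cells, p needs both Dorsal and Relish despite not needing upstream Imd components. Relish is then an invalid negative control. Evidence for this varies between labs, so users of that assay should check Relish against MyD88 and Imd knockdowns.

Here PGRP-LC drives Diptericin, so both input and output belong to the Imd pathway, and Relish is the proper blocking control. She should confirm that it brings activity near the empty-vector value, then read the candidate's effect between that floor and 100%.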